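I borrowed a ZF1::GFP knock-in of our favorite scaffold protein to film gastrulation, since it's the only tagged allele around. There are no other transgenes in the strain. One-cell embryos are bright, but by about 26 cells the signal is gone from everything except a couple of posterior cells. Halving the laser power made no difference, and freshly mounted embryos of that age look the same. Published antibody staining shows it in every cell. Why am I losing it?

The embryo is almost certainly degrading your protein through its ZF1 tag. ZF1 is a degron from PIE-1, recognized by endogenous, maternally supplied ZIF-1, so no extra transgene is needed. Tagged proteins are cleared from early somatic cells but spared in the germline lineage. Your bright posterior cells are probably P4 and its recently born sister D.

The quickest test and fix is zif-1 RNAi. Feed L4 hermaphrodites for 24 to 48 hours at 20°C and image their embryos alongside empty-vector controls. Signal should now persist in somatic cells. If recovery is patchy, inject the dsRNA and collect embryos about a day later.

For routine filming, cross in zif-1(gk117), which is viable and fertile. The mothers must be homozygous, so image embryos from an established line. Ask the lender first, as they may already have that combination. Failing that, use CRISPR to remove ZF1 or make a plain GFP knock-in.

Treat your existing movies as somatic depletion experiments, since the scaffold is destroyed along with the GFP and gastrulation may be abnormal. They could make a useful comparison once you have the protected version.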